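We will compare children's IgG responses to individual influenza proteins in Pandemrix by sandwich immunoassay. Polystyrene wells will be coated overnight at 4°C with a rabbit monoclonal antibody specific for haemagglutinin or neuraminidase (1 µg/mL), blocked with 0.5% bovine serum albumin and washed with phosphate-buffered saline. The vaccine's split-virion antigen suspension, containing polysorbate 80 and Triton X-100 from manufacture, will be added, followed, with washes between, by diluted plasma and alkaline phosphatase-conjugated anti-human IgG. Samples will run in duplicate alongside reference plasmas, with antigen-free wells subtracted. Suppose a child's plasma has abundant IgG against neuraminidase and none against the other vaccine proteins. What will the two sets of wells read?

Let's draw what each capture antibody actually holds. We would like it to be one protein, so that the neuraminidase wells turn positive and the haemagglutinin wells stay blank. But the antibody's specificity only determines which protein it grabs. Anything attached to that protein comes along, and our anti-human conjugate reports IgG bound anywhere on the captured material.

Haemagglutinin and neuraminidase are both membrane proteins with hydrophobic anchors. Splitting a virion does not purify them into separate molecules. Once most of the splitting detergent is removed, they persist in membrane fragments and cluster into rosettes and aggregates, which can contain both proteins. An anti-haemagglutinin well can therefore capture neuraminidase too.

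Could the remaining polysorbate 80 and Triton X-100 keep them apart? They may disperse some material, but separation would have to be nearly complete to give us a blank well. These are residual and stabilising amounts, any dilution weakens them further, and we add no solubilising step. With abundant antibody and enzyme amplification, even a modest fraction of mixed particles should give a clear signal. Subtracting antigen-free wells will remove binding to the rabbit antibody or blocker, but it cannot remove this signal, which depends on antigen being present.

So we should expect both sets of wells to read positive. The neuraminidase wells will probably be stronger, though the ratio depends on particle composition and capture efficiency. We would wrongly credit this child with anti-haemagglutinin IgG, and ordinary reference plasmas containing both specificities would not expose the error. We can check by probing the haemagglutinin-captured material with a labelled anti-neuraminidase antibody, and doing the reverse. To measure responses to individual proteins, we should use separately expressed recombinant antigens, or dissociate the vaccine and verify that co-capture has disappeared.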